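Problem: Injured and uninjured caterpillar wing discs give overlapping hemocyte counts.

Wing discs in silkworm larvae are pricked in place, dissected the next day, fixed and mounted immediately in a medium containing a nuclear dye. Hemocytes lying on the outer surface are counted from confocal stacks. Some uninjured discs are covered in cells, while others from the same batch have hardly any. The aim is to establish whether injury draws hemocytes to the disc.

Run a wash series before collecting more experimental animals. Divide fixed uninjured discs, and discs from a condition known to recruit, among zero to five washes. Make each wash 10 minutes in PBS with 0.1% Tween-20 on a gentle rotator, and graph the surface counts against wash number.

Tissue bathed in hemolymph picks up stray cells, and immediate mounting preserves this uneven background. If recruited cells hold on better, washing will clear uninjured discs faster. That difference in loss is the readout.

If controls remain high and scattered, wash more. If even the positive discs are bare, reduce the force or number of washes. If controls are low and steady while positives retain cells, adopt that schedule for independent samples. Three or four washes is a reasonable first guess.

This approach comes from fly cell competition, where labs report mixed outcomes, so your graph must establish whether it works in silkworms. Record the result as wash-resistant surface hemocytes, with wash number, length and agitation. Do not extend it to cells buried in the wound.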